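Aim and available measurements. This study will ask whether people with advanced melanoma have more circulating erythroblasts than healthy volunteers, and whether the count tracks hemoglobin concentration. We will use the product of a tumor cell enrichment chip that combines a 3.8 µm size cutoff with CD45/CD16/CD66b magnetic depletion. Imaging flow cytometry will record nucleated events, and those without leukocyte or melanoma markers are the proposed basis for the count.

Outcome definition. Erythroblasts will be identified positively, after bare nuclei have been scored separately. Bare nuclei constitute roughly half the nucleated background in both healthy and melanoma blood prepared this way, far more than erythroblasts do. Because they bind DNA dye, an outcome defined by missing markers would mainly measure them.

Acquisition. Products will be concentrated 50-fold to about 100 µL, stained, and imaged without additional preparation.

Classification. Within the DRAQ5-positive, melanoma-marker-negative gate, we will first count as bare nuclei all concanavalin A-positive events lacking CD45/CD16, glycophorin A and CD41. Of those four stains, erythroblasts must carry only glycophorin A, and leukocytes only CD45/CD16. Megakaryocytes must carry only continuous CD41 and have matching morphology. Other events will stay unassigned.

Handling. Both groups will follow one processing schedule, since cell breakage may contribute nuclei.

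Analysis. Each class will be expressed per mL of input blood, with bare nuclei tabulated on their own. Only the glycophorin A-defined count will enter the group comparison and the correlation with hemoglobin.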